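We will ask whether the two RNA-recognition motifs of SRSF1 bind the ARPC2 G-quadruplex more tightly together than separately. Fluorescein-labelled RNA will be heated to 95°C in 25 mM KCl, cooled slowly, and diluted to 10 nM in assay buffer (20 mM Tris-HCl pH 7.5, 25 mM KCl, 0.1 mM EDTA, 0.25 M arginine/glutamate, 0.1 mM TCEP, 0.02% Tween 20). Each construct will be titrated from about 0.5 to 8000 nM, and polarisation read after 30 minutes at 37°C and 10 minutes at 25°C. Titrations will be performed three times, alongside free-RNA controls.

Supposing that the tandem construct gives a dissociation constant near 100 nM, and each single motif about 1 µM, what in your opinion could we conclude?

Fluorescence polarisation reports how quickly a labelled molecule tumbles. Free RNA rotates rapidly and depolarises the emitted light, while bound protein slows it and raises the signal. The midpoint of a titration gives the dissociation constant, provided that binding has equilibrated and the RNA concentration is well below that constant.

These conditions suit the proposed values. At 10 nM, the RNA is tenfold below the tighter constant, so protein depletion would shift that midpoint by only about 5 nM. Forty minutes should be ample for interactions of this strength. The point most worth weighing is whether the weaker curves approach a plateau, since the smaller single motifs may give a different maximum signal. For a constant of 1 µM, 8 µM protein gives roughly 89% occupancy, enough to fit each plateau separately. The remaining uncertainty is far too small to erase a tenfold difference. All constructs also share the same buffer and RNA preparation.

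In my opinion, you could conclude that the linked motifs bind the ARPC2 RNA about ten times more tightly than either does alone, corresponding to roughly 1.4 kcal/mol of additional binding free energy at 25°C. Each motif can bind independently, and the gain is consistent with both contributing contacts when tethered together. Report the three constants for this buffer, with their variation across the replicate titrations.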